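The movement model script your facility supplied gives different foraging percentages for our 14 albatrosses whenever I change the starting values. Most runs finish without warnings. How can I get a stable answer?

Fit the model from many starting values and keep the fit with the highest log-likelihood, provided it is biologically sensible. Assuming the script fits a hidden Markov model, your runs are most likely stopping at different local optima, which usually produces no warning.

Start with 50 runs and a recorded seed. Draw starting step means from different parts of your observed distribution, such as the lower, middle and upper thirds for three states, with standard deviations similar to the means. Vary the turning concentrations too. Save each run's log-likelihood, parameters and foraging percentage, then sort by likelihood, remembering that lower is better if the script reports its negative. If at least five runs reach the best value within about 0.1 and agree on the percentage, you have your answer. Otherwise, increase to 200 runs. Discard fits where a state collapses onto a few nearly identical steps.

If the likelihoods match but the percentages differ, check the labels. State numbers are arbitrary, so a script that always calls state 2 foraging may be reporting a different behaviour each time. Assign labels after fitting, using speed and turning. Sitting on the water is typically slow and fairly straight, searching is intermediate and tortuous, and transit is fast and straight.

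If distinct solutions have nearly equal likelihoods, the tracks may not separate the behaviours well. Check that fixes are regularly spaced, remove time at the nest and split tracks at long gaps. Try three states if you have two, since drifting and searching easily get merged. Wet/dry logger data help considerably if you have them. Should the ambiguity remain, report the range across competing fits.

Once it is settled, map the states for a few birds and save the winning estimates as the script's starting values. If winding flight is labelled transit, the model may be undercounting search in birds that search broadly. Try separate focused and broad search states, keeping both only if they map coherently and confine transit to fast, directed flight. Albatrosses also feed while sitting on the water, so the searching percentage won't capture all their foraging.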